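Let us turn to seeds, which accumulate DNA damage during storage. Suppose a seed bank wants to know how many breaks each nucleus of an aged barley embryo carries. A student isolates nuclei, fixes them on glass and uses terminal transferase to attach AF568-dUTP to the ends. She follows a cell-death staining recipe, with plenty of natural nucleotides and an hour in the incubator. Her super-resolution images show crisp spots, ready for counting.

Now think about what the enzyme does at one end. It can pick up a natural nucleotide or one carrying a large dye, and it apparently handles the natural one far faster. Give it mostly natural ones and little time, and some tails will never acquire a dye. You would not notice in a dying cell, whose DNA is in countless pieces. Here, those ends drop out of the answer, however beautiful the other spots look.

She should therefore favour the slow substrate and give it time. That means 50 µM dye-dUTP, just 10 µM natural dNTPs altogether, and about twelve hours at 37 °C in a moist, dark chamber.

I should tell you that the competition is inferred, and we do not know what fraction of ends gets detected. She must try several durations and dNTP concentrations on one batch of nuclei, seeking a plateau in background-corrected counts with a quiet no-enzyme control. And because the enzyme also extends other free 3′ ends, she cannot automatically call every spot a double-strand break.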